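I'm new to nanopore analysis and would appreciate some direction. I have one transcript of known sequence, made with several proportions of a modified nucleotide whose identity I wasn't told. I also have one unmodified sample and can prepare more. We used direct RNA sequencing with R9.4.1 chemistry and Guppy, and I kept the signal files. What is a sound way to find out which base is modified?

Base your answer on the positions that change most relative to unmodified RNA. Summing errors for each of the four bases will display a dose response, but it can name the wrong one. Your platform is least accurate at U, and both pseudouridine and modified cytidine can produce their largest summed increase there, even after baseline correction.

First, make and sequence more unmodified preparations, so that you have several independent ones, and process all samples identically.

Next, obtain an error rate for every reference position in every sample, using mismatches / (matches + mismatches). See how much the unmodified replicates fluctuate, and set a coverage requirement and a noise threshold accordingly.

Now comes the essential part. Starting with your highest dose that has good coverage, take away each position's mean unmodified rate from its modified rate. List the positions from greatest to smallest change. Work out the base composition of the leading 5%, the trailing 5% and the complete transcript. You are looking for a base whose share of the leading group exceeds its share of both others.

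Then challenge that finding. It should hold at, say, 2% and 10%, and it should go away when an unmodified replicate stands in for the modified sample.

Finally, look for corroboration. Ask whether indels increase with dose and whether dwell changes in five-nucleotide windows with your candidate in the middle. Judge by magnitude, because tiny shifts easily become statistically significant. Many base modifications move dwell by only about a tenth or less. Raw current comparisons may help too, although they can miss pseudouridine and N1-methyladenosine.

Report a likely parent base, without claiming an exact chemistry or calls on single molecules. Don't rely on this for 2′-O-methyl groups, which can point to the wrong base. Experience with the approach is limited, so put RNA with a known modification through the same analysis.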